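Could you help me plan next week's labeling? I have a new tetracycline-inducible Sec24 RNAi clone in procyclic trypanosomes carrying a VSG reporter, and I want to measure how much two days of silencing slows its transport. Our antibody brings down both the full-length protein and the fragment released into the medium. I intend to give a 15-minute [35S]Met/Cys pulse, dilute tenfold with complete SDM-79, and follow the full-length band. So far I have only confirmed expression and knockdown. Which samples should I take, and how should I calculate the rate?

Spend your first day finding out whether that dilution really ends the pulse. In some clones like yours, radioactive protein keeps accumulating for up to 30 minutes. It replaces the VSG being lost and makes your zero reading too small, so transport appears slower than it is. This is known from only a handful of related lines, and the suggested cause, leftover labeled aminoacyl-tRNA, is untested.

1. Label cultures grown with and without tetracycline, and split each between plain chase medium and medium containing cycloheximide. Try 10, 50 and 100 µg/mL final, since the effective dose needs confirming in your clone. Collect at 0, 5, 10, 20 and 30 minutes.

2. Immunoprecipitate pellets and supernatants, and add the two VSG signals together. If the sum increases in plain medium, adopt the lowest dose that stops the increase and use it for both cultures. If it stays flat, leave the drug out. Do not count on trimming off a rise afterward, because transport proceeds throughout those minutes.

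3. For the real experiment, have the drug, if needed, waiting in prewarmed SDM-79. Pulse at 10⁸ cells/mL, add nine volumes, mix, and chill your zero aliquot at once. Take the same early samples, then sample hourly to four hours. Do this with three independent cultures per condition.

4. Check that the full-length band never climbs and that the fragment makes up what it loses. Persistent growth of the total means label is still going in, while a deficit points to degradation or incomplete recovery.

5. Express the full-length band as a fraction of zero, fit F(t) = exp(−kt), and give ln(2)/k with its confidence interval. Expect a couple of hours for controls. An export knockdown may exceed the chase length, making its estimate rough.

6. If you use the drug, carry a drug-free set through as well and compare the later decay, because blocking synthesis may itself affect traffic.

When you write it up, describe the half-time as covering ER exit, arrival at the surface and cleavage together.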